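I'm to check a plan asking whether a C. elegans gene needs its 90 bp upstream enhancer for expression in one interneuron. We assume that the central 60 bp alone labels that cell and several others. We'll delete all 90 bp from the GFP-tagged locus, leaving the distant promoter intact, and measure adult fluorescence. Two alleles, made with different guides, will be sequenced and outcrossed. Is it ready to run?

Off-target edits come to mind first, but independent guides and outcrossing cover those.

What makes me pause is a trimmed piece that still works, with a wider pattern. Such a piece can mislead about the roles of the parts within the whole. A core may be active when its flanks are removed and, inexplicably, silent when they are replaced, so I couldn't use it to call the flanks unimportant.

Does anything here rest on that claim? We are removing core and flanks together, and asking only whether the gene needs that entire stretch. The flanks may well be essential to this core, but whether they are or not, both will be gone, and the comparison means the same thing.

I'll approve it as written: make both alleles and compare interneuron fluorescence with the unedited tagged strain.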